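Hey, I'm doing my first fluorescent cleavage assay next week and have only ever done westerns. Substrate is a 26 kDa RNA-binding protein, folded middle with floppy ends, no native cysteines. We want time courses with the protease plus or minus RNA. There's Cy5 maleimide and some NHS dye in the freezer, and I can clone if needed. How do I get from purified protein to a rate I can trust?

Clone two versions, each with a single cysteine at one very tip, and follow cleavage by SDS-PAGE with Cy5 maleimide. A short clip can leave protein looking intact unless it removes the dye, so test both ends, with and without RNA. NHS dye modifies lysines, which can disturb RNA binding and cleavage.

Reduce, desalt into thiol-free buffer at pH 7.2, and label 50 µM protein with threefold excess dye for two hours in the dark. Quench with DTT, desalt thoroughly (free dye obscures small peptides), and check that it binds RNA and cleaves like unlabelled protein.

Start with 200 nM substrate, with or without saturating RNA, and titrate protease to give a half-life near ten minutes. Quench eight time points over an hour in hot SDS buffer, omitting bromophenol blue, which fluoresces. Include no-protease controls.

Run Tris-Tricine gels, keeping the front on to catch released peptides. Scan without saturating, fit intact band over total lane signal to an exponential for the faster-cut end, and repeat three times. Halving the protease should halve the rate.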